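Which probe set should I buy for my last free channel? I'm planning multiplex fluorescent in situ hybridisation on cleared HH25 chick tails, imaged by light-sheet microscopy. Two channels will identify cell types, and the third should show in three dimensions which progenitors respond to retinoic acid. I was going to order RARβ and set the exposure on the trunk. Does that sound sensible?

The detail that jumps out is HH25 tailbud. In situ staining for RARβ is weak there despite ongoing retinoic acid signalling, so your reconstruction could make responding progenitors look inactive. A bright trunk would confirm the probe set without showing that the gene is a sensitive reporter at the tip.

Crabp2 gives a clear pattern in that tissue, and blocking the pathway reduces it in most specimens. Overlay it on your cell markers and read it for location, as brightness isn't retinoic acid concentration. Give the third channel to Crabp2.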